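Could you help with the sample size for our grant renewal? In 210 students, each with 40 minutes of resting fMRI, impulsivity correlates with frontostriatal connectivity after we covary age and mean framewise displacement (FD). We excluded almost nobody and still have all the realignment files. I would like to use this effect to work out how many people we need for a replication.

Re-estimate the effect with fuller motion adjustment before calculating power. Impulsive students may move in bursts while others jitter steadily, and mean FD can score both alike. You could end up funding the replication of an artifact.

1. From each FD trace, extract the mean, median, standard deviation, skewness, log maximum, gamma shape and log scale, and three Hurst estimates (wfbmesti). Add the wavelet variance fraction at 0.01–0.08 Hz and the log ratio of variance above 0.08 Hz to that at 0.005–0.01 Hz.
2. Average over runs, standardize across students, and covary about five principal components.
3. Test whether the features still predict residual connectivity, using partial least squares with permutations. Add components until they no longer do.
4. Relate impulsivity to the components and features, and confirm the loadings in split halves.

Show both estimates in the renewal, but base recruitment on the component-adjusted one, allowing for its uncertainty. It could move in either direction. Adjustment may remove some real impulsivity variance, and it does not rule out breathing effects.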